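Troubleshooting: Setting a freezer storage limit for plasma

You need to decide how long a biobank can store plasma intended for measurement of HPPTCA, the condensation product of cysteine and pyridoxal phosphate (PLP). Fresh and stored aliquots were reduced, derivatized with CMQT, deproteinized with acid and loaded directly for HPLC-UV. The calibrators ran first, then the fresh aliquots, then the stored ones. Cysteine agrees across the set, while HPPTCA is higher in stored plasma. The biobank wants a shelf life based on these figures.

**Likely cause.** The stored aliquots spent longer in acid before injection. CMQT derivatizes ordinary thiols in minutes, but the excess reacts with HPPTCA over hours, and only after acidification, probably through ring opening. The peak rises for roughly five hours at room temperature and then persists for at least 48 hours. Cysteine stays nearly constant. Direct loading can thus make queue position look like a storage effect, and early calibrators exaggerate later concentrations.

**Confirmation.** Inject a new preparation every hour and once the following day. A rise that flattens out supports this diagnosis and establishes your waiting time. Do this check because the quoted times are from one laboratory, and repeat it after changing temperature, acidity or reagent excess.

**Remedy.** Set the existing figures aside and repeat the analysis.

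1. Make pooled plasma calibrators with 1–100 µM added HPPTCA. Protect the stock from light at 4 °C and discard it after four hours.
2. To 50 µL of each plasma, add 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine.
3. After 15 minutes, add 10 µL of 0.1 M CMQT.
4. After another five minutes, add 10 µL of 3 M perchloric acid.
5. **Let every tube react for five hours at room temperature.** Avoid ice, neutralization and reagent removal, which would interfere with the labelling.
6. Pellet the protein at 12,000 × g and 4 °C for ten minutes. Queue fresh and stored supernatants in mixed order at room temperature.
7. Use a C18 column, 0.1 M trichloroacetic acid at pH 1.7, and an eight-minute gradient of 11–40% acetonitrile. HPPTCA appears before the aminothiols at 355 nm.
8. Quantify by height, correcting the calibrators for the unspiked pool.

**Decision.** Calculate the percentage remaining as 100 × stored result / fresh result for the same plasma, with both measured on the plateau. Choose the longest tested interval through which results stay within your preset tolerance.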